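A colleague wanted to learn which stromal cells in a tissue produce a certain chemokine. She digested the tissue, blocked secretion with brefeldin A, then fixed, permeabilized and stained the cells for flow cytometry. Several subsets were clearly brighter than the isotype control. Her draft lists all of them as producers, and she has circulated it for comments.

Counting every positive cell as a producer is customary, but an antibody applied after permeabilization sees protein on the outside of the cell as well as inside. Chemokines can bind receptors and heparan sulfate and stay there through digestion. Brefeldin A does not remove them, and the isotype gives no warning because the antibody is recognizing its true target. Capture can account for over half the signal in one subset and little in another, so even her ranking could be wrong.

She should repeat the experiment as follows, with the most care given to the second step.

1. Keep brefeldin A present through digestion and incubation, for about four hours altogether.
2. Divide each sample. Stain one portion intact and cold, then fix and permeabilize it, to obtain surface signal. Stain the other after permeabilization to obtain total signal. Use identical antibody, concentration and cytometer settings, with a background control for each portion.
3. Subtract background from each subset's median. Within each sample, calculate internal signal as total minus surface, and surface fraction as surface divided by total. Fixation changes staining, so check these estimates by masking surface epitopes with unlabeled antibody of the same clone before staining internally.
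4. Compare internal signals, then measure transcripts in sorted subsets, because protein inside a cell may have been endocytosed.
5. Examine the remaining compartments before naming a main source.

A subset is a producer when internal protein and transcript agree. Mostly surface signal with little transcript suggests capture, without excluding some synthesis or identifying the supplier.

Evidence for unequal capture is narrow and the subtraction is unvalidated, so her own surface fractions must decide how much this matters. If they are negligible, little changes. Meanwhile, the draft should say that the subsets stained positive in an assay that cannot separate synthesized from surface-bound protein.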